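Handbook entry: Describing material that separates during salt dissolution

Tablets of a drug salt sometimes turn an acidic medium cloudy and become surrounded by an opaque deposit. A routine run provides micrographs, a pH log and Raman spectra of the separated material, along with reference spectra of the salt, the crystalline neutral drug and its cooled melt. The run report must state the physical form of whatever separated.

Most analysts first match one band to the melt. That argues only against the crystals measured, since another polymorph can share the position and retain a droplet's shape.

1. Sample tablet surface, liquid and deposit separately and repeatedly, because crystallization varies with place and time.
2. Measure immediately while wet, because drying can change the form.
3. Test every sample for order by polarized microscopy or diffraction, because neither needs a polymorph reference.
4. Record "amorphous" only if no order appears and the entire spectrum matches the melt, because either check can miss crystals.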